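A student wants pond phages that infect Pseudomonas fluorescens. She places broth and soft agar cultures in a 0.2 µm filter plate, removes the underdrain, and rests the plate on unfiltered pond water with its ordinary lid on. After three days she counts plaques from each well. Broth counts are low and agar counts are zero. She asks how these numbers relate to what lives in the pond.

A plaque count follows from three events: phages cross the membrane, multiply on the host, and are recovered. Roughly,

well titre = phages entering × amplification × fraction recovered / final volume.

Entry needs no upward current, since phages can diffuse through wet pores. Evaporation is therefore unnecessary for the first term.

A smaller volume might seem helpful, but amplification and recovery depend on a hydrated culture. Under an ordinary lid, wells lose liquid that the pond water does not reliably restore. Broth titres fall, and agar may yield nothing. Her zeros cannot establish absence.

It follows that she must hold volume steady. She should repeat with adhesive PCR film pressed onto every rim, without vents, enclose plate and water in a lidded tray wrapped with Parafilm, and confirm afterwards that the wells have not shrunk. Restricted air still permits enrichment on aerobes.

Evidence comparing covers is limited, so she should first spike a reservoir with a known phage at 10^6 PFU/mL and calculate R = well titre / reservoir titre. Without hosts, R near one shows entry. With hosts, R well above one shows amplification.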